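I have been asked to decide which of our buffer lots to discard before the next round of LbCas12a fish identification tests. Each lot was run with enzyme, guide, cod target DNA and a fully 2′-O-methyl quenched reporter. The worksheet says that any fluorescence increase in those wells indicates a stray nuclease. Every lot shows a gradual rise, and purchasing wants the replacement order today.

I can't condemn any lot yet. Activated LbCas12a itself cuts fully 2′-O-methyl reporters, and phosphorothioate ones too, so clean buffer could give these traces. I need locked nucleic acid (LNA) at every position, since partial substitution only delays or redirects cutting. I'll rerun each lot with the current, all-LNA and plain DNA reporters, with and without target. A rise that requires target points to Cas12a, while one without target needs investigating. Findings differ between labs, so I'll also confirm on a denaturing gel that the LNA survives. The order can wait.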